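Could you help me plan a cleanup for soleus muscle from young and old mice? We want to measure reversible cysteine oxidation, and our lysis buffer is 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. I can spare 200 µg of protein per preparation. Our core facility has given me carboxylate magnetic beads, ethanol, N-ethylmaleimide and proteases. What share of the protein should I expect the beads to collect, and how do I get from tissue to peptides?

The share collected is set when ethanol meets your denatured protein. In this cleanup, known as SP3, ethanol is thought to weaken detergent binding and aggregate protein onto the beads, with the strong buffer screening their like charges. Arguments from repulsion or native solubility miss this and predict heavy losses. Expect around 90% or more to bind, and do not raise the pH, even though general protocols call for 7 or above.

1. Homogenize in your buffer with 100 mM N-ethylmaleimide, leaving that reagent out of the total-thiol controls. It need not be removed before binding.
2. Shear the DNA thoroughly so that it cannot interfere with capture, then hold the lysates at 55 °C for 30 minutes.
3. Bring 200 µg of protein to 200 µl with lysis buffer. Add 40 µl of a 50 µg/µl bead suspension and mix for five minutes.
4. Pipette in 400 µl of absolute ethanol, which makes about 63%. Allow five minutes on the shaker and two on the magnet, and save the liquid.
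5. Rinse the beads twice in 80% ethanol.
6. Digest on the beads in 50 mM HEPES, pH 7.7, using 2 µg each of trypsin and Lys-C. The pair misses fewer cleavages than trypsin alone. Collect the peptides, elute once more and combine.
7. Measure protein in the saved liquid, using standards with matching buffer, detergent and ethanol. Multiply the concentration by its volume, about 640 µl, and divide by 200 µg to get the unbound fraction.
8. Quantify the peptides separately. A yield near half can be normal, because washing, digestion and elution also cost material.

The supporting evidence includes mammalian muscle but is not broad, so try spare tissue first. Should the unbound fraction greatly exceed 10–20%, look first at the assay blank, ethanol percentage, bead quantity and DNA shearing.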